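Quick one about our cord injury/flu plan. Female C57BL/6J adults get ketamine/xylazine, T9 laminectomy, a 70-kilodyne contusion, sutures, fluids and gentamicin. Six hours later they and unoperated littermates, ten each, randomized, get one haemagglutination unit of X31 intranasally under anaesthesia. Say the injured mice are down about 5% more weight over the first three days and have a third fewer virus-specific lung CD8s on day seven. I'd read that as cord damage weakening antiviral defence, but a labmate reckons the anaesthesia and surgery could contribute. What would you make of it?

I start by listing what differs between the groups. The injured mice get cord damage, but also an extra anaesthetic, muscle dissection, bone removal, fluids and gentamicin. Could those produce effects this large?

For weight, I think they easily could. Five percent is about a gram, which a mouse can lose after surgery alone. Days one to three are also when postoperative loss is greatest, and a paralysed mouse may eat less without any change in antiviral defence.

The CD8 result makes me pause, because the anaesthetic is long gone by day seven. But the virus arrives only six hours after surgery, so dendritic cell migration and early priming overlap with the corticosterone rise and wound inflammation. A one-third deficit is less than one cell division, so a modest early delay could account for it. A second anaesthetic so soon could also alter breathing and how much inoculum reaches the lung. Cord injury can suppress immunity, but a T9 lesion spares much of the sympathetic control lost with higher lesions, so I can't assume that it dominates.

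I think your labmate is right. These results would show that the whole procedure increases weight loss and reduces lung CD8 numbers, without isolating cord damage. I'd make the main comparison against laminectomy-only shams with identical anaesthesia, timing, drugs and handling, and add uninfected injured and sham mice to interpret the weights. I'd also measure lung virus, since fewer CD8s together with slower clearance than in shams would support weakened antiviral defence.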